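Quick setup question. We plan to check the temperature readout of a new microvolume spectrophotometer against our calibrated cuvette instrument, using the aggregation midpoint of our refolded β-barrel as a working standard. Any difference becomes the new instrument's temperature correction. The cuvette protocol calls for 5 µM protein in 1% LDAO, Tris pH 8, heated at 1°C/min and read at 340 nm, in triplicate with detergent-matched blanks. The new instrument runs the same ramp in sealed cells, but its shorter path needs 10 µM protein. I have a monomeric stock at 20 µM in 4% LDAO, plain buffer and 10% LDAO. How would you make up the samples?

LDAO at 1% is about 44 mM, far above its critical micelle concentration of 1 to 2 mM. At roughly 75 molecules per micelle, that gives about 0.55 mM micelles, or 110 per barrel at 5 µM protein. Diluting the stock fourfold with plain buffer produces exactly this condition. Diluting it twofold gives 10 µM protein in 2% LDAO, with almost the same number of micelles per barrel.

Reaching 10 µM in 1% is impossible by dilution of this stock, and would halve the detergent available per protein anyway. Adding the 10% LDAO would raise the ratio and could stabilise the barrel. The twofold dilution is therefore the closest match, and its large micelle excess should keep the protein monomeric before heating.

Matching the ratio does not guarantee the same midpoint, however. Aggregation is generally irreversible, so its midpoint reflects a rate competing with the ramp. If unfolding or the protein's share of micelles controls that rate, doubling both components may change little. If encounters between barrels control it, doubling their concentration could roughly double the rate. For an illustrative activation energy of 200 kJ/mol near 340 K, the shift would be RT² ln 2 divided by that energy, or about 3°C. That exceeds the error of a degree or less expected of a working instrument, and it would be written directly into the correction. Triplicates and blanks would not reveal it.

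The shared ramp removes heating rate as a difference, and sealed cells limit evaporation. Composition can be removed just as cheaply, because only the short path imposes a concentration requirement. The remaining risk is that doubled turbidity exceeds the cuvette instrument's linear range and distorts the midpoint. If the first trace does so, use a shorter cuvette in the calibrated holder.

Mix one batch from equal volumes of stock and plain buffer, giving 10 µM protein in 2% LDAO, and run it in triplicate on both instruments against 2% LDAO blanks. Take the correction from that comparison, replacing the 5 µM cuvette run.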